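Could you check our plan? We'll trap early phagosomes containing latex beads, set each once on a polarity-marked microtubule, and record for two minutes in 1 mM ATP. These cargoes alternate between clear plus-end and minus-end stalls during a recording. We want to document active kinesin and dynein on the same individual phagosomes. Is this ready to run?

Your observations of each cargo all share one placement, and a classification that holds steady under one arrangement can change under another. The network layer that best matches a brain region, for instance, can replicate across listeners yet change with the scoring metric.

For that to mislead you, a motor type would have to stay unseen throughout the placement. This happens with small lipid-coated beads, probably because little of their surface meets the track, so they need tumbling and retesting.

But your phagosomes stall in both directions as they sit. Both motors have then shown themselves, and no other orientation could undo that evidence. Go ahead with one placement each, check directions against the polarity mark, and record "both" for every phagosome with clear stalls each way.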